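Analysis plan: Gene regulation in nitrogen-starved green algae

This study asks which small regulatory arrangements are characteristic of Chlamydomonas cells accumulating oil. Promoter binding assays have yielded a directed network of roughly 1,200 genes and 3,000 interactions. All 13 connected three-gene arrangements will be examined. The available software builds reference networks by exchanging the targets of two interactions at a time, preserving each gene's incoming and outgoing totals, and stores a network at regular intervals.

Because each stored network is a modified copy of the previous one, the references may be strongly correlated. This tends to narrow their spread, and even runs of 10,000 can disagree sharply about significance. Replication across runs will therefore be required for any claim.

1. Counts will be the primary statistic. We will also calculate concentration, the count divided by all connected three-gene subgraphs, and confirm which the software tests. Exchanges alter that denominator, so the two may point in different directions. Concentration findings will be described as a larger share of subgraphs.

2. We will generate four separately seeded chains of 10,000 networks, keep all counts, and compare histograms, means, standard deviations and verdicts. Effective sample size will be estimated as N/(1 + 2Σρ), with N networks and autocorrelations ρ summed over lags. A good value cannot by itself exclude trapping.

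3. Discordant chains will be repeated with more exchanges before and between samples. If feasible, we will draw independent networks by pairing edge stubs at random and rejecting invalid networks whole, although this is usually too slow. Continued discordance will be reported as unresolved significance.

4. Each p-value will be (b + 1)/(N + 1), where b references reach or surpass the observed value. We will not convert z-scores, since counts may be skewed or have several peaks. Probabilities below about the reciprocal of the effective sample size are beyond our resolution.

5. The Bonferroni threshold will be 0.05/13. Arrangements whose counts correlate tightly across references will be discussed as possibly one finding.

6. We will publish the statistic, sampler settings, fold enrichment, empirical p-values and their range across chains.

Evidence for these failures comes from one program applied to constructed and selected directed biological networks, so our network may be unaffected. Agreement among chains will be reassuring without proving uniform sampling.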